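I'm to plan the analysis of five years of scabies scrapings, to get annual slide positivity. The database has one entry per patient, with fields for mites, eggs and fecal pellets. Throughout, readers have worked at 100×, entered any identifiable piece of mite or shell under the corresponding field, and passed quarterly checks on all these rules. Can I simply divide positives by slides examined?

Repeat visits might inflate the numbers, but each patient appears only once.

Three fields do make me pause, since a method that accepts only some versions of its target misreports the others. Sequencing that requires a phosphate on an RNA end, for example, overlooks cuts without one until trimming makes them visible in the wrong position. With scabies, the danger is that cut mites and hatched shells, often found with no intact specimen, get dismissed as debris. That is why fragments normally need explicit definitions and categories.

The loss requires readers to leave those pieces out, however, and ours reliably put them in. A lone leg is already a positive under "mites", and half a shell under "eggs". My numerator therefore includes the slides that would otherwise be lost. I'll count any entry as positive, divide by each year's slides, and give the usual confidence intervals.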